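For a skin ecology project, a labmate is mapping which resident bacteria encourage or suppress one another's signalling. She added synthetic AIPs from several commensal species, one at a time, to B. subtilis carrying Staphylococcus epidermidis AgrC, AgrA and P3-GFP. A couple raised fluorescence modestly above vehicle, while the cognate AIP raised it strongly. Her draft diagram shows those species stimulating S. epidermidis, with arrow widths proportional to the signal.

Those arrows could have the wrong sign. Some peptides that inhibit agr in S. epidermidis activate its receptor in B. subtilis when supplied alone. She should retest every peptide against cognate AIP, starting with 1 µM candidate and 200 nM cognate. A drop relative to cognate alone marks a possible native inhibitor, even if that peptide activated by itself. The widths are also unsupported, because response size depends on the host and on basal AgrA activity. Both direction and strength should come from titrations in an S. epidermidis reporter.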